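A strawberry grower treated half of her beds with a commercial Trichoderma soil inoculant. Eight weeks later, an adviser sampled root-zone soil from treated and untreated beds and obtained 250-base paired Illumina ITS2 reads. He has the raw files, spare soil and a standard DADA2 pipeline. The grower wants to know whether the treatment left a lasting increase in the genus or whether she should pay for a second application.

**1. How does soil DNA become a genus count, and how could that mislead the grower?**

Each amplicon is read from both ends, and it is counted only if the pair passes an error filter and merges. Forward-read quality can collapse in particular fungi, at around base 125 in Trichoderma. The standard truncQ=2 setting leaves most of the damaged tail in place, so the pair is rejected or cannot merge. A flourishing inoculant could thus appear absent, prompting a needless purchase. Allowing more expected errors is unlikely to help, because the overlap still contains mismatches.

**2. What should the adviser do before comparing beds?**

He should strip primers and read-through and examine forward and reverse quality for each sample. The decisive step comes next: he runs Trimmomatic in paired-end mode with SLIDINGWINDOW:5:20 on treated and untreated samples alike. It cuts each read at the first five-base stretch averaging below Q20.

Pairs with two surviving mates go into filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. He learns error rates from those reads, denoises, merges and assigns genera.

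**3. When is the result sound enough to guide the purchase?**

He should first track each sample from raw to merged counts and investigate large losses. He then reruns without window trimming and computes log2(trimmed relative abundance / untrimmed relative abundance) for every genus and sample. Newly detected genera get a separate list. Counts also matter, because restoring Trichoderma lowers every other share.

Mate lengths must total at least the amplicon length plus 12 bases. If long amplicons drop out, he can try gentler trimming, concatenation or forward reads alone.

Evidence for these settings is narrow, so he should test a mock containing the expected fungi, allowing for ITS copy number and genome size differences, and culture the spare soil. Consistently higher Trichoderma shares in treated beds would then support lasting enrichment, although ITS2 cannot identify the product's strain.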